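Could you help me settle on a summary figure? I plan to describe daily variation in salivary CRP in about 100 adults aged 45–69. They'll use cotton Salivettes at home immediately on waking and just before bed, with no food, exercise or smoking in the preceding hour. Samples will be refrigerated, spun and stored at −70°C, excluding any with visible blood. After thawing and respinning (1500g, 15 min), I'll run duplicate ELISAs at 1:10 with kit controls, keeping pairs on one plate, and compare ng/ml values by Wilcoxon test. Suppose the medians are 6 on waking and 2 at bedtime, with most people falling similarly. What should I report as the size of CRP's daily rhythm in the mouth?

Your medians give a threefold difference, but ng/ml depends on both the CRP entering the mouth and the fluid carrying it. Salivary flow nearly stops during sleep, so proteins accumulate in a small, poorly cleared volume. A waking sample catches that state, whereas bedtime saliva follows a day of secretion and swallowing. Your one-hour restrictions don't equalise the two.

To explain your whole result, waking saliva would need to be about three times as concentrated generally. As a rough estimate, two- to threefold is quite plausible for total protein, so this could account for much or all of the fall. Most people falling similarly is no reassurance, because they all slept. Serum CRP also varies little over the day, so a threefold swing in supply from blood is unlikely.

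Cotton may retain some protein, but a similar proportional loss at both times would cancel. Recovery would have to differ greatly to produce this result, making it the lesser concern.

I wouldn't report threefold as the size of a CRP rhythm. Report that "CRP concentration was about threefold higher on waking than at bedtime (medians 6 and 2 ng/ml)", adding the median within-person ratio and its interval. Measure total protein in the same samples and give the paired change in CRP per milligram alongside it, plus flow from swab weights and timed collection if possible. Protein is an imperfect denominator, but I expect the adjusted difference to be much smaller, possibly absent. Establishing a rhythm's amplitude would also require more time points, including one after morning flow has recovered.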